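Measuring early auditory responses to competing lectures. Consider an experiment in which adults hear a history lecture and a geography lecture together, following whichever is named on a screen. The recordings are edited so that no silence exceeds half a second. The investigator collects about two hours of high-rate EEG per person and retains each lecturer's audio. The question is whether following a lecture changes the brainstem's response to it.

A pause of only 500 ms evokes large cortical responses when speech stops and resumes, and their size depends on attention. Deconvolution smears them into a slow shift that starts well before zero lag and continues through 0–15 ms. Identical brainstem responses can thus appear unequal, and high-pass filtering cannot be trusted to prevent this.

Begin at the design stage by presenting each passage once attended and once ignored, in counterbalanced order. Matching lecturers is insufficient, because responses to different passages from one voice can differ by up to roughly twofold.

Filter the continuous EEG with a causal, first-order Butterworth at 30–2000 Hz, then epoch it and correct clock drift. Locate silences exceeding 490 ms in each lecturer's own track. The decisive operation is to zero the EEG throughout all of them, whether or not the other lecturer is speaking. Timing is preserved, and one masked record serves both conditions. Report the fraction removed, since heavy masking can diminish responses.

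Form each regressor by summing modeled auditory nerve firing rates across characteristic frequencies and resampling to the EEG rate. Each condition's temporal response function is

`TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]`

where the sum and mean run over trials, X and Y are the regressor and masked EEG spectra, and b is inverse EEG variance normalized to unit sum. Shift it later by the model's latency.

Because evidence about the artifact is sparse, establish its size and sign by plotting long negative lags with and without the mask. Also average unmasked 1–20 Hz EEG around pause starts by condition, examining 100 ms and the period after speech returns. Compare wave V, the 4–9 ms maximum, only when baselines agree.

Finally, verify attention through an enhanced cortical negativity near 100 ms, and evaluate null differences with Bayes factors. A null cannot exclude effects invisible at the scalp.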